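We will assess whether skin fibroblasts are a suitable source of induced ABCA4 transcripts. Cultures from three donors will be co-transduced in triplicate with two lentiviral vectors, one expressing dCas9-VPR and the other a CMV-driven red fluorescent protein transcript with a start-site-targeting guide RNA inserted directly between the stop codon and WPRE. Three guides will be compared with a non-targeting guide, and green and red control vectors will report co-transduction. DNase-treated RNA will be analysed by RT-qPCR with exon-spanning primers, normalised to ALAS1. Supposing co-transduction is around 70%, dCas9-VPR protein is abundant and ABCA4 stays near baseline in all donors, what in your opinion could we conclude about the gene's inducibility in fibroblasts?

You could conclude nothing about inducibility, because this construct is unlikely to supply functional guide. CMV produces a capped, polyadenylated messenger RNA that is exported to the cytoplasm, and nothing here excises the guide from its long flanking sequences. Red fluorescence and abundant dCas9-VPR can therefore coexist with almost no targeting complex in the nucleus. All three guides share this defect in every donor. Suppression by lentiviral delivery itself is a poor explanation, since lentiviral U6-driven guides routinely support activation.

Express the guides from U6, or flank them with ribozymes or tRNAs, and repeat with a positive-control guide against a readily activated gene before judging the fibroblasts.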